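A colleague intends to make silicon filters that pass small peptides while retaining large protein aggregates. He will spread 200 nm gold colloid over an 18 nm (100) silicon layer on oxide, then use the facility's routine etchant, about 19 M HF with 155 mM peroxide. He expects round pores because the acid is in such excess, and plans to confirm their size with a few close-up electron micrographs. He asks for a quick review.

The pairing of 155 mM peroxide with a layer only 18 nm thick needs correcting. Under those conditions the gold migrates across the layer, excess acid notwithstanding, and slices openings under 10 nm wide but up to several micrometers long. His filters would have slits where he expects round pores.

He should use about 20 mM peroxide with the HF unchanged, where the particles probably release upon reaching the oxide. That bath yields round pores of about 4–5 nm, which 40 and 80 mM fail to deliver consistently. The recipe is water, 49% HF and 30% H2O2, freshly mixed at 160:320:1 by volume and applied for 60 seconds to a chip with its back taped. Full HF precautions are essential against fatal skin exposure.

Close-ups alone can miss the extent of a long cut. He should view areas several micrometers wide, identify pores by their 200–300 nm circular oxide undercuts, and note the tracks that remain beside some. The plan should proceed once he has lowered the peroxide and widened the imaging fields.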